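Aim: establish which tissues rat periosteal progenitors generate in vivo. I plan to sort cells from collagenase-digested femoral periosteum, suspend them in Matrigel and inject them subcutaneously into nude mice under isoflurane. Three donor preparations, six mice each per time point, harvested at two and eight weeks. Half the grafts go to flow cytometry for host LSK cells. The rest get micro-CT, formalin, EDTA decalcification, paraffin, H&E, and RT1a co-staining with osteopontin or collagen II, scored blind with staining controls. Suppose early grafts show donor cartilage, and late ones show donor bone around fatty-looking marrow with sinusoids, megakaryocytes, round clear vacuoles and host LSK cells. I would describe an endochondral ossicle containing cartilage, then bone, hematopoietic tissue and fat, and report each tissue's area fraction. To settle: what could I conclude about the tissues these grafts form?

Each tissue in this description rests on different evidence, so I will take them in turn. Cartilage and bone look well supported. Osteopontin alone is not specific to bone, but histology and mineral on micro-CT back it up, and RT1a co-staining addresses the possibility that host cells built the tissue. Decalcification could weaken antigen detection, but EDTA is gentle, and the supposed staining is positive and controlled. Early cartilage followed by bone and marrow fits endochondral development, although it does not show that individual chondrocytes became osteoblasts.

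Could the host LSK cells simply come from blood in the graft? They are rare in circulation, and sinusoids with megakaryocytes independently indicate established hematopoiesis. I would accept hematopoietic marrow, with its blood-forming cells supplied by the mouse.

Fat is the least secure item. Paraffin processing dissolves lipid, so adipocytes are recognised from the holes left behind. That works well in ordinary marrow, where round empty spaces have few other explanations. This graft began as a gel and has been remodelled, so pockets of degraded or shrunken Matrigel, along with emptied vessels, could leave similar profiles. Real adipocytes are quite likely in a mature ossicle, but counting every vacuole could inflate their area fraction. Their origin is also open, because subcutaneous Matrigel can be colonised by host fat precursors, and neither planned co-stain identifies adipocytes. A lipid dye would not help on these sections, since the lipid is already gone.

I would conclude with good confidence that the rat cells form cartilage and then bone, in an endochondral ossicle supporting host hematopoiesis. My one addition would be perilipin-1 staining with RT1a on spare sections, counting only perilipin-rimmed spaces as fat and crediting them to the donor only where the labels clearly coincide. Until then, I would report that fraction as adipocyte-like spaces of undetermined origin, because calling it fat carries a modest risk of misidentification, and calling it a product of the progenitors carries a considerably larger one.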